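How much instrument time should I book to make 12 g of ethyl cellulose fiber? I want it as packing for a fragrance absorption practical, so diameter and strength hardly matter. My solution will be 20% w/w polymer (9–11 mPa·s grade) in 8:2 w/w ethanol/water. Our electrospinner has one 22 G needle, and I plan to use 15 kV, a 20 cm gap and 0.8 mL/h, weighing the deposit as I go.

**Best answer:** You may need only three or four 10-minute runs if you feed at 150 mL/h. That solution spins steadily at this rate and gives about 4 g per run, whereas your setting would take days. The fibers come out porous, thicker and somewhat weaker, which suits packing.

Point the needle straight down at the collector in a fume hood, at about 25 °C and 40% humidity. Keep your voltage and gap, and spin for 10 minutes each at 1, 30 and 150 mL/h.

Do the last run even if the middle one looks bad. The needle tends to clog near 10 mL/h and the jet can still falter at 30, so anyone who stops at the first trouble misses the continuous jet at 150. Watch that the pump doesn't stall there.

Dry and weigh the deposits, then examine them under a microscope. If the fast one is wet or fused, recheck the solution and try 100 mL/h before falling back to slow feeding. If it has separate, bead-free fibers at around 80% yield, book an afternoon and make the rest in short batches.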